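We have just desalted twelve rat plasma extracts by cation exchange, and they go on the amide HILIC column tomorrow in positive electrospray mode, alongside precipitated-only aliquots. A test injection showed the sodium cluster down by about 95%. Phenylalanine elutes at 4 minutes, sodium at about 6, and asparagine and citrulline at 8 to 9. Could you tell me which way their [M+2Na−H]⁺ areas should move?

Adduct peaks arise from sodium that both binds analytes and suppresses their ionization, so area roughly follows recovery × efficiency × adduct fraction. Expect asparagine and citrulline adducts to rise despite the desalting. They are polar and follow the sodium band, where recovered efficiency probably outweighs the reduced sodium supply. Expect a fall only for early, less polar phenylalanine. Evidence is limited, so compare absolute areas between your paired extracts, keeping protonated ions separate. Judge sodium removal by m/z 226.95, because a bigger adduct peak does not show that cleanup failed.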